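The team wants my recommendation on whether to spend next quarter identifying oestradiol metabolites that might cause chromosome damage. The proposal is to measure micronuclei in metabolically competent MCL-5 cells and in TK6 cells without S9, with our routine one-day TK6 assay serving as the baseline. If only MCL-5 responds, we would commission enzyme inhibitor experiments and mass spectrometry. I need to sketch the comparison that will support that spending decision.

Everything here rests on what a TK6 negative means, and after one day it would mean very little. Oestradiol is negative in TK6 after 4 or 23 hours, but the same cells turn positive at 40 µM and above after 48 hours, with no S9 added. MCL-5 is positive after 48 hours too. If I set that beside our routine baseline, I could credit metabolism with a difference made by the clock.

Here is how I will build the comparison.

1. I will give both lines a 48-hour exposure to vehicle or oestradiol, including 40, 50 and 60 µM, with positive controls. In TK6 the longer contact adds little toxicity, so our one-day concentration range is a sensible starting point.

2. I will keep a 23-hour arm in both lines, so that each comparison is between equal exposures.

3. After washing, every scoring culture will spend 23 hours in cytochalasin B. I will use 4.5 µg/ml for TK6 and confirm that it blocks our MCL-5 stock adequately.

4. I will grow sister cultures without the blocker and work out their doublings as log2(end count/start count). Treated doublings must exceed about 50% of vehicle doublings, judged separately for each line.

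5. I will score binucleates blind and compare the increases over each line's own vehicle at matching concentrations and times.

I expect both lines to be positive at 48 hours, which would remove the simple argument that only the line with added enzymes responds. It wouldn't rule out a contribution from metabolism. Equally, a stronger MCL-5 response would only be a lead, because the lines differ in more than their enzymes. The inhibitor work could then test that lead.

My recommendation is to hold the metabolite budget until we have the matched 48-hour results, and to commit nothing on the strength of a one-day TK6 negative.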